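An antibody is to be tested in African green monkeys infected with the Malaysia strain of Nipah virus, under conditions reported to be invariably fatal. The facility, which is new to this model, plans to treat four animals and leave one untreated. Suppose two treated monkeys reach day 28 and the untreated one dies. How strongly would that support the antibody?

Let each monkey survive unaided with probability s. With an inert antibody, the chance of a dead control and at least two treated survivors is

(1 − s) × [1 − (1 − s)⁴ − 4s(1 − s)³].

This vanishes at s = 0, but some untreated monkeys do survive this challenge, and a published zero can rest on one comparable animal. At a planning value of s = 0.5, it is about one in three, so the outcome cannot establish protection. Calculate group sizes allowing for surviving controls, then compare the concurrent groups.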